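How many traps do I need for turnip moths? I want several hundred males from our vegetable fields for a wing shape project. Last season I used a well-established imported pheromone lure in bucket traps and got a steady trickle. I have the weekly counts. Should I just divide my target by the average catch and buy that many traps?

Check the bait before buying more traps. Turnip moth pheromone blends differ among populations, so your trickle could reflect a poor match. Find or measure what local females release, and have a blend made in those proportions. Test it with and without the best-known ingredient, especially if your females make little of it. Run both beside the imported lure in randomized blocks, using identical traps and dispensers. Improvement isn't guaranteed, but a mismatch can cost you most of your potential catch. Then divide your target by the winner's catch per trap.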